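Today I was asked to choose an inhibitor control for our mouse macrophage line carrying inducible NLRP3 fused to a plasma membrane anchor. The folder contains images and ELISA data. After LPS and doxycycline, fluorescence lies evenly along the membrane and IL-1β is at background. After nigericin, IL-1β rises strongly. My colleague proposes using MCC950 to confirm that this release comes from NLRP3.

Does the anchor give me any reason to distrust MCC950? Fusions become a concern when the added domain clusters NLRP3 and switches it on without a trigger. That seems to loosen the closed NACHT conformation on which the drug relies. Our protein is evenly spread, and the cells stay quiet until they get nigericin. The cause of that resistance is absent, and a tethered construct that still needs a trigger should be sensitive. My colleague's choice is right.

I'll set up the ordinary experiment. Replicate wells get vehicle or MCC950 at 0.1, 1 and 10 µM, with solvent matched throughout and drug present before nigericin. Priming, induction and stimulation stay as they are. I'll include wells without nigericin for the baseline, and cells with unanchored wild-type NLRP3 to show that the stock works.

For each line, I'll divide treated IL-1β by its vehicle value and multiply by 100. I expect a dose-dependent fall, and I'll read that as NLRP3-dependent release. Nothing here calls for extra inhibitors or new mutants.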